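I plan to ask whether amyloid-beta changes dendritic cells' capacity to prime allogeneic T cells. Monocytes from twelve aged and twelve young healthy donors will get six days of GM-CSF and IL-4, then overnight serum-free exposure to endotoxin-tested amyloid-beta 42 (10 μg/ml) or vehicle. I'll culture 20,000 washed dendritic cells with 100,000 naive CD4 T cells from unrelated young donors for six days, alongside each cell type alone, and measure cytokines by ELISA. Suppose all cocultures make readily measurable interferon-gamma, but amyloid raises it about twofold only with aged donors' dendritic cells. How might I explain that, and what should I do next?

My first thought is whether this artificial pairing could hide a T-cell response to amyloid that occurs in the body. It could miss one, since amyloid-specific naive cells are very rare and the donors' own memory cells are absent. But the question concerns dendritic cells' capacity to prime allogeneic T cells, which this assay measures directly. Every coculture makes measurable interferon-gamma and a twofold rise is visible, so that limitation doesn't undermine the result.

Could carried-over peptide or contamination be responsible? Washing and endotoxin testing make both unlikely to be large, and the same young responders should react to residual peptide whichever dendritic cells carried it. HLA mismatch will vary the baseline, but it is constant within each amyloid and vehicle pair.

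I'd conclude that amyloid increases the ability of aged donors' monocyte-derived dendritic cells to prime interferon-gamma responses, provided the age-by-treatment interaction holds. The likeliest explanation is that these cells respond more strongly to amyloid as an innate stimulus, providing more costimulation or Th1-polarising cytokine.

Next I'd measure CD80, CD86, HLA-DR, viability and IL-12p70 after exposure, adding CD40 ligand to reveal IL-12 capacity. I'd include scrambled peptide and keep the aggregation state consistent. In the cocultures, proliferation dye with intracellular interferon-gamma staining would distinguish greater expansion from stronger Th1 polarisation. I'd then block IL-12 or CD80/CD86 to see which removes the amyloid-induced increase.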